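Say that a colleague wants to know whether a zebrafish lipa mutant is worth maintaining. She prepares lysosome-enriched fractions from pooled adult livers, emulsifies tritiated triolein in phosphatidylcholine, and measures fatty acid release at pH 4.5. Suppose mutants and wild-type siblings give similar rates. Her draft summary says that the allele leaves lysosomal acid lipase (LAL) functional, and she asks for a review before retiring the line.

The assay does not yet justify retiring these fish. With phosphatidylcholine (PC) as sole emulsifier, mouse liver fractions can hydrolyse triglyceride almost normally despite having no LAL. Whether fish behave that way is unknown, so she should test her emulsion before judging the allele.

The first thing to try is phosphatidylinositol (PI), because negatively charged phospholipids can favour LAL over other acid lipase activity. She should prepare 300 µM labelled triolein in two ways, with 45 µM PC and with 45 µM of a 3:1 molar PC/PI blend. Both genotypes should be assayed on each, with vehicle or 20 µM of the LAL inhibitor Lalistat 2, keeping protein, time and temperature constant. A lysosomal marker blot will show whether enrichment is comparable.

Nor should she assume that the PC signal belongs entirely to other lipases. If Lalistat substantially lowers it in wild type, any work on those enzymes needs the inhibitor alongside.

Should the genotypes match on both emulsions, she should recheck the genotyping and the substrate. Should PI pull them apart, she should keep the line and measure LAL on the blend from then on.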